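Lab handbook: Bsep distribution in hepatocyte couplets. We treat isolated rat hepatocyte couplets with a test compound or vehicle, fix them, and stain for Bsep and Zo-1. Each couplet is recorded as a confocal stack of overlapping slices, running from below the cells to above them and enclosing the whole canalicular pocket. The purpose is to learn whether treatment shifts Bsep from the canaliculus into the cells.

1. Check what the images cover. In a single thin slice, the canalicular center may cross open lumen or microvilli, so dimness there need not mean transporter loss. Such data call for dividing the signal at the Zo-1 peaks by nearby cytoplasmic signal and omitting the center. Our stacks contain all the canalicular membrane wherever it lies, so the ordinary inside/total fraction is appropriate.

2. Subtract background and reject saturated stacks, because offsets and clipped pixels both distort sums.

3. Outline the pocket in three dimensions, including its wall, and then outline the cell pair. Use coded files and one outlining rule so that expectations cannot move the boundaries.

4. Sum Bsep over all slices, and divide the canalicular sum by the sum for the entire couplet. Retrieval moves signal out of the pocket and lowers this fraction.

5. Average the couplets from each isolation and compare treatments across isolations, because cells from one rat are not independent replicates.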